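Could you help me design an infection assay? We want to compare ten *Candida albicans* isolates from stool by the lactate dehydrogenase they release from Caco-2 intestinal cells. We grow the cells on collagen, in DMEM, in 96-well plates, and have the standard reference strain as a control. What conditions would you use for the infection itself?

Your isolates may have different requirements, yet all must share one medium. Whenever that happens, those furthest from their preferred conditions are undersold. In yeast extracts, for instance, a sugar fuel for protein synthesis loses to a rival after routine desalting but can win without it, probably because desalting removes helpers it needs.

For you, the routine choice would be DMEM. Without serum, it supports hyphae poorly in most vaginal isolates, which can then seem harmless even though the reference damages cells. I suspect the same risk with stool isolates, although the evidence comes from a different source and cell line.

I would try serum-free, phenol red-free RPMI-1640, with one yeast per 100 epithelial cells for 24 hours, which is enough to tell vaginal isolates apart. First run a few of yours and the reference in both media, without serum. Check that uninfected Caco-2 cells tolerate the switch, and examine infected wells for hyphae. Commit to RPMI if the clinical isolates repeatedly rise above background in it.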